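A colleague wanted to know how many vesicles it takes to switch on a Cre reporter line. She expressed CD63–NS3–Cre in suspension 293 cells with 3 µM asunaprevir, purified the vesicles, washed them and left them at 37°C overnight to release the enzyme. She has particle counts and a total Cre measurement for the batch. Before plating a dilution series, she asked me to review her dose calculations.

Her calculations count all Cre as soluble, but this batch will contain almost entirely anchored Cre. Cargo loaded under asunaprevir stays tethered after purification, and even three days of warming adds no appreciable release. A flat dose curve would therefore say little about delivery.

She should remake the batch without asunaprevir. Uninhibited NS3 appears to cut slowly enough for some fusion to enter vesicles and release Cre there. She should harvest at 48 hours, purify at 4°C and omit the overnight incubation.

Next she should blot for Cre, using the old batch to mark the fusion. The cleaved fraction is free signal divided by free plus fusion signal, and doses should be matched on free Cre, using free signal per particle. That band should survive proteinase K unless detergent is present.

The reporter assay may also need an endosomal escape enhancer, such as about 50 µM chloroquine, titrated for toxicity. The loading evidence is limited to representative blots and sets no release threshold, so her own dilution series must establish the dose.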